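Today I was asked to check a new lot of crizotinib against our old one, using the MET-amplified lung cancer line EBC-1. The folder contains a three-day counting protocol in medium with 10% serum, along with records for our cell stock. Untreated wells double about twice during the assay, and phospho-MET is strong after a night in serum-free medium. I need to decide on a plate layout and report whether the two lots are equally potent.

A rushed assay could make both lots look weak if the cells were sitting idle for lack of HGF. That can happen when a MET-amplified culture still needs the ligand its tumor stroma used to supply, leaving the drug almost no proliferation to block. Reports of this are inconsistent across labs, so it is something to check line by line.

Our records settle it for this stock. MET stays phosphorylated without serum or added ligand, and the cells multiply about fourfold in the assay medium. They have an active receptor and plenty of growth to inhibit. Adding HGF is unnecessary and might shift the curves toward lower sensitivity.

I'll follow the existing protocol. Both lots get the same dilution series on the same plates, in triplicate, with matched DMSO. I'll count at dosing and on day three, calculate log2(final count/starting count), and make sure the vehicle wells grew as they normally do. Then I'll fit the curves and compare the half-maximal concentrations across independent runs.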